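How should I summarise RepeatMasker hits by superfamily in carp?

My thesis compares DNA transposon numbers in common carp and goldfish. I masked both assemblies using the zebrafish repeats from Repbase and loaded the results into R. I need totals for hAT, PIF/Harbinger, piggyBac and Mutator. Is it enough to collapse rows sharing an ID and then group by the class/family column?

Best answer: Check the families first. That column only repeats the library's labels, and Repbase's zebrafish Mutator entries have lacked recognisable Mutator transposases, so that whole total could be spurious.

Translate each contributing consensus from your release in six frames and align it to independent, trusted DDE domains from its supposed superfamily and related ones. Count families whose catalytic triad and flanking blocks match, plus those sharing their termini and target site duplications. If none qualifies, put "none confirmed" and give the raw number in a footnote. Decayed copies might still exist, so avoid writing "absent".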